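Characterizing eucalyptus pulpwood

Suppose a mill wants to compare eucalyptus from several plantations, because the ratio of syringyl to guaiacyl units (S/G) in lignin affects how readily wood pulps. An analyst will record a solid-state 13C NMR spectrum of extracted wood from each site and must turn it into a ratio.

Oxygen-bearing ring carbons produce overlapping signals, with S at 153 ppm and G at 148.5 and 146.5 ppm. In poplar, separating them by subtracting a pine spectrum roughly halves S/G relative to HSQC NMR and narrows its range. For eucalyptus, therefore, start by fitting three peaks. Fix positions, widths and shapes on a representative spectrum, vary only amplitudes, and divide the S area by the combined G areas. Because findings vary among laboratories, treat several samples both ways. Where the answers match, either serves. Where they diverge, measure those samples by HSQC and adopt the nearer method.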